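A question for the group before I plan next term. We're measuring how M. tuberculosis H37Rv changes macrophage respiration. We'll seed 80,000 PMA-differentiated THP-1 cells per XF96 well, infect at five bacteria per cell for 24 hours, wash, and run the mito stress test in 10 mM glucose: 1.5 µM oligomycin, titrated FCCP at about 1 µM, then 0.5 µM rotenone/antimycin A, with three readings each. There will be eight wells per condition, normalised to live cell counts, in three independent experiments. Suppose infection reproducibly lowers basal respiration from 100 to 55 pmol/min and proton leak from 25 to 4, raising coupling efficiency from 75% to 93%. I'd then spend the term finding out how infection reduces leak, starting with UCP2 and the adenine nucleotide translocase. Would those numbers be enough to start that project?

Your leak is the rate after oligomycin minus the rate after rotenone/antimycin A, and basal respiration has that same final rate subtracted. Only ATP-linked respiration, which falls from 75 to 51 pmol/min, is independent of that floor. So I would first ask what else could bring the two low readings within 4 of each other.

Cell loss is a poor explanation, because you normalise to live cells and a scaling error would leave coupling efficiency unchanged. Incomplete oligomycin inhibition in infected cells would make their leak look larger. Oxygen use by the bacteria or by NADPH oxidase sounds more troubling, but any contribution that stays constant cancels in the subtraction. Random noise matters at 4 pmol/min, though eight wells and three concordant experiments largely answer that.

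What would not cancel is a background that changes between the two readings. Your floor is measured later, after FCCP and respiratory blockade, and infected macrophages may have substantial non-mitochondrial oxygen consumption that shifts with time or with those stresses. If it rises, you subtract too much from both basal and leak, and replication simply repeats the error. An overestimate of 13 would mean a true basal of 68 and leak of 17, which is the control's 75% coupling. An overestimate of 21 would erase the leak difference entirely. I can't tell that this is happening, but an 84% fall leaving almost no leak is surprising enough to make it a serious risk. Even a real fall could reflect weaker substrate oxidation and lower membrane potential, without any change in UCP2 or the translocase.

So no, I am fairly confident those numbers alone do not justify the term. First run infected and uninfected plates with parallel wells given oligomycin alone or oligomycin plus rotenone/antimycin A, without FCCP, and compare their unsubtracted traces at matched times alongside your standard sequence. If the low leak survives, check membrane potential under oligomycin, and start the project only if that potential is maintained or higher in infected cells.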